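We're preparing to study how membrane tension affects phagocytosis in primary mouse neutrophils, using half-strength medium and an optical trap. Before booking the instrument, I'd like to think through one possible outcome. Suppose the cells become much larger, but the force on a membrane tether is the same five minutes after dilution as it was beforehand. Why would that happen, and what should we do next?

That pattern occurs in differentiated HL-60 cells lacking WAVE: volume about doubles, with no detectable lasting force increase at 3–15 minutes. Reports from different labs conflict, and primary mouse cells need checking in their own right.

The reason is unsettled. Surface folds might open and provide area at nearly constant tension. Alternatively, the bilayer might tighten while its attachment to the cortex weakens, leaving the combined force unchanged. A flat reading cannot choose between these, nor does it exclude tension sensors.

I would pair force and volume readings in each neutrophil before and after adding an equal volume of water with your usual supplements, continuing across the whole uptake period. Include an isotonic sham and something known to move tether force. The scheme is practicable, although its merits relative to others are unknown.

If that positive control fails or the confidence interval is broad, improve the recordings. If it works and a meaningful rise is excluded, test stronger dilutions on intact cells. Run phagocytosis, with osmotic controls, under conditions where force clearly beats sham.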